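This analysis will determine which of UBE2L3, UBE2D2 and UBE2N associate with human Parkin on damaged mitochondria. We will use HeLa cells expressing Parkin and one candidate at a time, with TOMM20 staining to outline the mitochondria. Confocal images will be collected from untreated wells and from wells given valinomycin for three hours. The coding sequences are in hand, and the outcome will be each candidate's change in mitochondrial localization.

The usual first choice is GFP-tagged E2s, but transient partners can remain diffuse. We will instead coexpress Ash-Parkin C431A with E2s fused to tetrameric Azami-Green. Self-associating tags, including Ash and even dimeric GST, let inactive Parkin accumulate through phospho-ubiquitin binding without the ubiquitination feedback that GFP- or HA-Parkin requires. With transfer blocked, multivalent contacts trap E2s in foci. For each cell, we will divide TOMM20-overlapping green intensity by total green intensity, comparing treated and untreated wells. Azami-Green alone and UBE2L3 F63R will define background. Increases will indicate binding, without establishing productive ubiquitination.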